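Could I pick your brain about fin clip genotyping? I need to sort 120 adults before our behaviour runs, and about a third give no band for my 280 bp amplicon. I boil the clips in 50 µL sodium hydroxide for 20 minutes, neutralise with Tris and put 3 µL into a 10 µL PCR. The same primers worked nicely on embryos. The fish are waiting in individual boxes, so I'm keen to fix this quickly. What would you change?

I'd use much less lysate. At 3 µL in 10 µL, crude extract is 30% of your reaction, and adult fin brings far more tissue and inhibitors than an embryo. Dilute your existing lysates 1:10 in water and use 1 µL. You probably won't need to reclip.

1. Test eight failed samples and two good ones, using 1 µL each of neat, 1:10 and 1:50 lysate. Spin them first and pipette from the top. Include an embryo lysate and a water control, and run 35 cycles. If dilution restores the bands, rerun all the failures that way.

2. If it doesn't, check the neutralisation. The usual recipe is 50 µL of 50 mM NaOH followed by 5 µL of 1 M Tris-HCl at pH 8, mixed well. A drop on pH paper should read about 8 to 9. Add more Tris if it is much higher.

3. If the pH is fine, suspect incomplete lysis. Check that the failed tubes contain a submerged clip, heat for another 10 to 20 minutes at 95°C, and vortex. Leftover fin rays are normal. For future clips, take just 1 to 2 mm and use 100 µL of fresh NaOH with 10 µL of Tris.

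4. For stubborn samples, try a reliable primer pair for another locus. If that also fails, clean up the lysate with a column or ethanol precipitation, and reclip only as a last resort. If it works, suspect a polymorphism or deletion affecting a primer site, especially if the failures cluster by family, and move the primers outwards. In that case, retype the apparent homozygotes too, as some could be heterozygotes with one allele dropping out.

Once the dilution test works, return confidently called fish to tanks by genotype. Keep the rest at 26 to 28°C with daily water changes and minimal feeding. Allow about two weeks in groups before the behaviour runs, so that fins regrow and the effects of isolation settle.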